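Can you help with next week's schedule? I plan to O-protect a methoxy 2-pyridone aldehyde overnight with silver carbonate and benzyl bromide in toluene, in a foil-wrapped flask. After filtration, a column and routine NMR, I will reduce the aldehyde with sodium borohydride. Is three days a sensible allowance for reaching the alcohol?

Your timetable relies on a selectivity rule delivering the right one of two isomers. Rules like that become unreliable when stretched to reagents that react differently, so it is worth asking whether yours is being stretched.

The troublesome partner for these rings is chloromethyl ethyl ether. Probably because it reacts with oxocarbenium character, it can give only N-alkylation with silver carbonate, and N-protected material can refuse to add to a ketone even while showing the usual colour with LDA. That protection is better started with DIPEA in DMF.

Benzyl bromide, though, is an ordinary alkylating halide, which forms neither an oxocarbenium ion nor an acetal. With silver carbonate in toluene, it is the textbook case of pyridone O-alkylation. Keep your conditions, and allow one day to set up, one to purify and characterise, and one for the reduction.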